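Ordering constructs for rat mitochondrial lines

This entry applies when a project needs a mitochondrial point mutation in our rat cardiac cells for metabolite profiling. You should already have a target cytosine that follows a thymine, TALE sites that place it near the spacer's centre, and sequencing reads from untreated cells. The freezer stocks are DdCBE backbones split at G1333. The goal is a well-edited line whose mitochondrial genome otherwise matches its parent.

1. Mark which strand holds the cytosine, because placement of the halves influences which strand is edited.
2. Give G1333-C to the TALE recognizing the other strand, and G1333-N to its partner. Guessing can waste a good site.
3. Sequence the swapped pair too, as the rule comes from mouse cells.
4. If mitochondrial off-target editing is well above the parent's, add a 3′ hammerhead ribozyme, link the monomers with T2A, or combine them. Lower expression can restore roughly background levels.
5. Measure the intended edit again, since it may weaken.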